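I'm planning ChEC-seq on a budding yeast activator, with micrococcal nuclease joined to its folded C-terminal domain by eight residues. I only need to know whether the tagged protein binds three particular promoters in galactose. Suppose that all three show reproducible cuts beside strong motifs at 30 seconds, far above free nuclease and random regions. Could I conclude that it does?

Your assay sees binding only through a further reaction, and such assays can overlook real activity. Some actin-like proteins, for instance, polymerise without detectably scattering light, probably because scattering also needs the filaments to bundle. In ChEC-seq, an eight-residue linker can likewise leave a bound factor without cuts, probably by keeping the nuclease out of range of DNA. That is why about 33 residues is the default for a shared cassette.

For this to mislead you, though, your conclusion would have to rest on missing cuts. Yours rests on cuts that are present. Limited reach might weaken them or hide other sites, but it wouldn't create early, motif-centred enrichment over your controls.

So yes, that result would support binding at all three promoters. Keep the construct, and make the calls from the 30-second samples as planned.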